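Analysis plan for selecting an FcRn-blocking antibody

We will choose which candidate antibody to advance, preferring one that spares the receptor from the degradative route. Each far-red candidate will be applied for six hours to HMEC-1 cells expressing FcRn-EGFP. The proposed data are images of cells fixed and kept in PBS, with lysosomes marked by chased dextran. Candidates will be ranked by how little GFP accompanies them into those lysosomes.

The ranking rewards missing GFP in fixed, unpermeabilized cells. Under these conditions, antibody-containing lysosomes can lack detectable FcRn-EGFP even when permeabilized cells show receptor and antibody together in LAMP-1 compartments. A candidate that diverts the receptor could therefore come first.

The primary data will instead come from LAMP-1-stained wells. These will receive 3.4% paraformaldehyde for 15 minutes and 0.25 mg/mL saponin in neutral PBS for 20 minutes, at room temperature. Staining will use 10 μg/mL anti-LAMP-1, then fluorescent secondary in 0.25 mg/mL saponin, with imaging in neutral buffer. The secondary must not recognize the candidates. We adopt this preparation because it has detected delivery before, although its advantage could come from either neutralizing residual acid or using a broader marker.

For each candidate, we will measure background-subtracted GFP in LAMP-1-positive late endosomes/lysosomes. Untransfected wells will define nonspecific signal, and antibody-free wells will define baseline receptor content.

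Low GFP alone will not earn the description "receptor-sparing". Candidates that raise delivery above baseline will be ranked down, and the remainder will go to a direct recycling assay before selection.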